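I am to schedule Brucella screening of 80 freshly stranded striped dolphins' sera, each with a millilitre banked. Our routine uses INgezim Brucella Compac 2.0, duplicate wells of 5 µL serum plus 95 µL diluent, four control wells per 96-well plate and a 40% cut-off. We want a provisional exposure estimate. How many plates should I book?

Running out of serum is hardly a risk with a millilitre apiece. I do notice a livestock inhibition test being used on another species, where unrelated blocking can count as antibody and force a rerun. That takes sufficiently concentrated serum: in dolphins this kit gives false positives at 1:5 and 1:10, probably from nonspecific or cross-reactive effects.

Our 5 µL in a total of 100 µL is already 1:20, however. That is the provisional working dilution for this kit in dolphins, and short of the 1:40 at which infections start being missed. The routine can stand. Each plate has 92 free wells, enough for 46 sera, so I'll book two plates and run 40 animals on each.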